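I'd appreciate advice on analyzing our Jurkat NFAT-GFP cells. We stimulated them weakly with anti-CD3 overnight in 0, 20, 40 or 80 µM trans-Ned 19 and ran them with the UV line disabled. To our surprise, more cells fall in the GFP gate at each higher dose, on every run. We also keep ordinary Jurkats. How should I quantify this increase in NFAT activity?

Normally you would gate everything on the vehicle control, but that can mistake drug fluorescence for NFAT activity. Trans-Ned 19 can brighten the GFP channel even with UV disabled, reproducibly lifting more negatives over the line at higher doses.

Repeat the experiment with ordinary Jurkats treated identically at 0, 20, 40 and 80 µM. Use each sample's 99.5th percentile as the cutoff solely for reporters given that dose. The evidence for this artifact is limited, and these controls will reveal whether your instrument shows it. Until then, consider the increase unresolved.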